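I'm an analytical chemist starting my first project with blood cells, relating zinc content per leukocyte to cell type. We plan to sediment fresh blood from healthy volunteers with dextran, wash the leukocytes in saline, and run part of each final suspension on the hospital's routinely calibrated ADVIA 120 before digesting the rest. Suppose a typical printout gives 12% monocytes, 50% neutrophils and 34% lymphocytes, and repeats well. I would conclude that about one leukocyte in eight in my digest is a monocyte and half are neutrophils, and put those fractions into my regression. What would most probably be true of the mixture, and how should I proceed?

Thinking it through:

The regression needs the true cell fractions in the digest. Dextran sedimentation and washing can lose cell types selectively, but counting the final suspension accounts for that, provided it is well mixed. Good repeatability makes counting noise a small concern. What remains is whether the instrument names these cells correctly.

The ADVIA 120 derives most of its differential from light scatter and peroxidase staining. Neutrophils are large and strongly stained, monocytes occupy a neighbouring region with weaker staining, and lymphocytes are smaller and unstained. The chemistry and calibration are intended for whole blood. Washed cells enter the reagents without their plasma, after handling that can alter their granules and size. Neutrophils with a reduced peroxidase signal could therefore be counted as monocytes. That would repeat well, and the hospital's routine controls would not detect it.

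The printout is compatible with such a shift. Healthy blood usually contains about 2 to 10% monocytes, and this preparation is not designed to enrich them. Indeed, their tendency to stick to surfaces favours losses. A typical value of 12% is thus suspicious, although selective neutrophil loss could also raise it.

Most probably the digest contains fewer monocytes than one in eight, perhaps nearer one in fifteen, and somewhat more than half neutrophils. The direction is a moderately confident inference, while the size is only a guess. Such misclassification would assign neutrophil zinc to monocytes and distort the coefficient for the rarer cell in particular.

The fractions for the regression should come from an independent differential on each final suspension, preferably flow cytometry with CD45, CD14 and a granulocyte marker such as CD15, with CD16 to separate neutrophils from eosinophils. The ADVIA can supply the total leukocyte count, but its percentages should be adopted only if they agree with that method on washed preparations from several donors.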